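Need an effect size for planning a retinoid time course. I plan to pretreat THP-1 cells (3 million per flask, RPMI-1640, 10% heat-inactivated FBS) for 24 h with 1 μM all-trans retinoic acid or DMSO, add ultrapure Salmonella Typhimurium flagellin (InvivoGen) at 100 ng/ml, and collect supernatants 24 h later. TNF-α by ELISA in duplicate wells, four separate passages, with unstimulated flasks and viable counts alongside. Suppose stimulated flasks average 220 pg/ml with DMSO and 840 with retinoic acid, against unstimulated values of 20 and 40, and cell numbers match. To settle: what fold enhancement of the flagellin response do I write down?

Write down a 4.0-fold enhancement. Subtracting each pretreatment's own baseline gives 840 − 40 = 800 pg/ml with retinoic acid and 220 − 20 = 200 pg/ml with DMSO. The raw ratio of 3.8 includes TNF-α that the cells release without flagellin. Cell numbers match, so no per-cell correction is needed.

Could endotoxin in the flagellin be what the cells are responding to? It would matter if there were enough, since retinoic acid could alter LPS responsiveness too. However, ultrapure preparations typically carry less than roughly 0.05 EU per μg. At 100 ng/ml, that is under 0.005 EU/ml, or about 0.5 pg/ml of LPS. THP-1 cells generally need hundreds to thousands of times more to secrete this much TNF-α, so the response can be attributed to flagellin.

Calculate the baseline-subtracted ratio within each passage, averaging the duplicate wells first, and use the spread of the four log ratios to size the time course. The planning figure is fourfold, for 24 h of pretreatment followed by 24 h of stimulation.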